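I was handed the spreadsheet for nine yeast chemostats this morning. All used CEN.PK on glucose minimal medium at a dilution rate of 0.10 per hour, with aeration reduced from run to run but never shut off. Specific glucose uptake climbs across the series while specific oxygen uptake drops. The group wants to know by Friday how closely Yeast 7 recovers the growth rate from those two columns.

Glucose rising as oxygen falls puts my last runs where Yeast 7 overpredicts. Fixing both uptakes still leaves a loop through r_1117, the unsupported mitochondrial aspartate transport reaction. I'll therefore set its bounds to (0, 0) in all nine runs, maximize growth, and plot blocked and unblocked errors against the glucose-to-oxygen ratio. If an excess lingers only at high ratios, I'll minimize summed absolute flux at optimal growth and look for other loops. I won't touch ATP maintenance until then, since that would only disguise a network error.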